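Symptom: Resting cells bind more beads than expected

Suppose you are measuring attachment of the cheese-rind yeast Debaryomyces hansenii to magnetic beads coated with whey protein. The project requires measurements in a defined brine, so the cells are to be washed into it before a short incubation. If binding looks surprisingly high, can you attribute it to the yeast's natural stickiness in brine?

Possible cause: The wash may be contributing. In S. cerevisiae displaying Als5p, pelleting once and resuspending gently raises initial adhesion and aggregation about 1.7-fold without any change of medium. The effect is untested in Debaryomyces, so regard it as a possible influence. Repeating the assay on more washed cells cannot reveal it.

Action: Baselines are best measured in buffered growth medium without centrifugation. Since you need brine, separate the spin from the exchange.

1. Grow at least two cultures in a suitable buffered medium.
2. Prepare triplicate aliquots that are untouched, spun and returned to their own medium, or spun and moved into brine.
3. Look for clumps, then assay all sets with the same bead ratio, time and shaking.
4. Compare each spun set with the untouched set. The same-medium set isolates pelleting, while the brine set includes the exchange.

Decision: Retain the spin if the same-medium and untouched sets agree within your required precision. Otherwise, use untouched cells for the baseline and report the brine value as adhesion after washing.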